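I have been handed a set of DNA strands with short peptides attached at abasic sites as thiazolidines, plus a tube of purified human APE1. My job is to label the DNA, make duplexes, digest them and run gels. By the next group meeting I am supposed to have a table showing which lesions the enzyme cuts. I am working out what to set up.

Each gel will reflect the lesion, buffer and incubation time together. At 10 mM MgCl2 and pH 7.5, even micromolar APE1 could give me a false negative. I will therefore also use 0.1 mM MgCl2 at pH 6.8, where roughly 20 nM should saturate slow incision. That expectation rests on one adduct, so I will titrate, then extend incubation beyond 40 minutes at my plateau. I will compare adduct loss with enzyme-free controls and use a 3′ label to confirm that the cut fragment retains its peptide. Every verdict will name its buffer.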